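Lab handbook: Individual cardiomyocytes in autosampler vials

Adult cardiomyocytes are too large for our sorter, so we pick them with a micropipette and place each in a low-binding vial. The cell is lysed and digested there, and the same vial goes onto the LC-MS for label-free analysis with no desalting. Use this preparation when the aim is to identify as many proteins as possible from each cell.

These amounts are starting points.

1. Make fresh mix containing **1 mM dithiothreitol (DTT)** in 100 mM TEAB, pH 8.5. Without reductant, cysteines remain linked or oxidize, and their peptides go unidentified. Omit alkylation, which adds handling and side reactions.
2. Include 3 ng/µL trypsin and 1.5 ng/µL Lys-C, since together they miss fewer cleavages. Add only 0.01% dodecyl maltoside, because excess accumulates in the LC.
3. Digest each cell in 1 µL for two hours at 50 °C, preventing evaporation so the droplet survives.
4. Promptly add 3 µL of 0.5% TFA and keep cold until injection. At about pH 2, thiols reoxidize slowly.
5. **Turn off fixed carbamidomethylation**, or the search will miss the recovered peptides.

Results differ between laboratories, so first compare 0, 0.5, 1 and 2 mM DTT on size-matched cells, in random order, without match-between-runs. Adopt the lowest dose at which cysteine precursors plateau without harming total identifications or cleavage.

Alkylate any peptides that will return to neutral or basic pH, and omit DTT when studying native disulfides.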